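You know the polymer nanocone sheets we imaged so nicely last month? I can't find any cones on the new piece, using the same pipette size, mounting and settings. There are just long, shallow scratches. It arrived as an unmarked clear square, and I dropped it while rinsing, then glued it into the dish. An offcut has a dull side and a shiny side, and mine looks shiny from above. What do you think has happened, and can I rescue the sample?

You've most likely glued it in upside down. On a sheet with one patterned face, the dull side is usually the textured one, because the cones reduce the reflection or scatter light, while the smooth back is shiny and picks up long, shallow handling scratches. It could easily have flipped when you dropped it.

Check with the offcut before touching the glued piece. Cut it in two, mount one half dull side up and the other shiny side up, and scan a few 5 µm fields on each with last month's settings. Cones on the dull side and scratches on the shiny side would settle it. You may also find that the offcut is all you need for the experiment.

Rescue depends on the glue. If you only fixed the corners or edges, the middle is probably fine. Cut out the unglued centre with a fresh scalpel, lift it by an edge, rinse with filtered water and remount it dull side up. If the whole underside is in soft silicone, try peeling it off slowly, though residue may remain between the cones. If it is bedded in cured epoxy or superglue, the cones are probably lost, and I'd use the offcut or request another piece. Avoid acetone, wiping and sonication, which can damage the polymer or its pattern. Scan several spots on any rescued piece and compare cone height and spacing with last month's images, since glue in the gaps makes cones look short.

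If neither face of the offcut shows cones, scan a piece of last month's sheet with the same pipette. If that looks right, ask the supplier whether you received unpatterned film or an unpatterned margin. If it looks flat too, change the pipette and check for trapped air, which can keep saline out of the texture.

Next time, cut an asymmetric notch before rinsing and sketch its position with the cones facing up, so that a flip is obvious.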